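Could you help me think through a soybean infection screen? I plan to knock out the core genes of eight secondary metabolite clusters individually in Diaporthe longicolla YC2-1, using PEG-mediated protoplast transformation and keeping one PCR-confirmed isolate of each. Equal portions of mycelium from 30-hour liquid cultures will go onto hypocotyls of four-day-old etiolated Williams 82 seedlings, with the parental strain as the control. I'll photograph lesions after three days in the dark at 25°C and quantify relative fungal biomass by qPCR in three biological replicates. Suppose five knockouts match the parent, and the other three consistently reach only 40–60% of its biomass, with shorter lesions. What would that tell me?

With one isolate per gene, each deletion comes bundled with anything else that happened during protoplasting and regeneration, so the first question is how often that alone would halve infection. Transformants can pick up a few mutations or an ectopic insertion, but most are harmless in a genome of roughly 60 Mb. As a rough allowance, suppose 5–10% of isolates are noticeably weakened. Three or more among eight would then occur only about 0.6–4% of the time. Explaining all three this way needs a damage rate nearer 30%, and your five normal knockouts show that the procedure doesn't weaken isolates across the board. One misleading isolate remains possible, but collateral damage is a poor explanation for the whole pattern.

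Slower general growth deserves a comparison too. If biomass doubles roughly five times in 72 hours, a 20% lower growth rate would halve the final amount. Equal inocula correct for differences accumulated during the 30-hour culture, but not for those arising afterwards. Still, most secondary metabolite core genes are dispensable for vegetative growth, and a defect that large should be visible on plates.

The readout should have enough range. A 40–60% level is only about 0.7–1.3 qPCR cycles, against typical technical scatter of roughly 0.2–0.3, but it is consistent and the shorter lesions support it independently. If the parent had used up the available hypocotyl by day three, that would shrink the differences rather than create them.

Your result would most likely mean that those three clusters each contribute to colonisation and lesion development, with none individually essential for infection. The other five are individually dispensable in this assay, although they could be redundant or matter in other tissues. Compare plate growth to distinguish an infection-specific role from general vigour, and use complementation or a second independent knockout to confirm each assignment. The screen alone would not show that the products are phytotoxins.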